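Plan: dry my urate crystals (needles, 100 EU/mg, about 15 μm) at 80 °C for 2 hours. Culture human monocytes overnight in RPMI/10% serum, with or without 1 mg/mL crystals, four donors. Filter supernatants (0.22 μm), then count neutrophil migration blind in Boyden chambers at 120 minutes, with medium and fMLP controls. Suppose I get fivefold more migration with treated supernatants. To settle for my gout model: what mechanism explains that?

The interpretation depends on what the monocytes actually receive. Crystals carrying 100 EU/mg, used at 1 mg/mL, deliver 100 EU/mL, or roughly 10 ng/mL of endotoxin. Human monocytes in serum, which supplies LPS-binding protein, begin responding at roughly 0.01 to 0.1 ng/mL. The dose is therefore a hundred to a thousand times threshold and near saturation. Even if only a tenth were accessible, it would stimulate strongly. Drying at 80 °C leaves endotoxin essentially intact, since destroying it takes dry heat of around 180 °C for several hours or 250 °C for 30 minutes.

Overnight, that exposure could produce tens of ng/mL or more of IL-8, while neutrophils migrate toward a few ng/mL. Endotoxin alone could thus account for the whole fivefold increase. The medium and fMLP controls cannot distinguish this from a crystal response.

Crystal carryover is a much smaller concern, because a 0.22 μm filter retains 15 μm needles. Chemokines pass through regardless of what induced them.

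The crystals may well contribute. Their uptake can activate NLRP3 and caspase-1, releasing IL-1β, which induces further IL-8 and related chemokines. However, strong IL-1β release requires priming, which the endotoxin would supply here.

The likeliest explanation is therefore soluble monocyte chemokines, chiefly IL-8, induced by endotoxin and probably amplified by the crystals. The result would not establish a urate-specific mechanism. The crystals should be prepared pyrogen-free or depyrogenated, rechecked for shape, and confirmed to contribute less than roughly 0.1 EU/mL. Clean crystals, matched LPS alone and the two together should then be compared, alongside the original crystals with a TLR4 inhibitor. IL-8 neutralization in the supernatant would test the attractant's identity, and NLRP3 or IL-1 blockade during culture would test the proposed gout pathway.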